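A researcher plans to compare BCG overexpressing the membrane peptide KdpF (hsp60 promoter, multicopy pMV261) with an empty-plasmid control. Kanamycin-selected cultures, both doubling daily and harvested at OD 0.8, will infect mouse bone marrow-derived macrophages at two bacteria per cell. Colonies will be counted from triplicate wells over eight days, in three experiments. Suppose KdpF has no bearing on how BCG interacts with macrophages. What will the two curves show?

Let's ask what could separate the curves if KdpF does nothing to the interaction with macrophages. The obvious candidate is burden, since a strong promoter on a multicopy plasmid could make enough membrane peptide to slow growth anywhere. But we already have both strains doubling daily under selection. To open even a twofold gap over three or four intracellular doublings, we would need a growth rate deficit of roughly a quarter to a third. A general defect that large would have been evident in broth.

We might also wonder whether equal optical density gives equal viable doses, because BCG clumps. However, both cultures are harvested at the same stage, and nothing here suggests that they aggregate differently. A modest dosing difference would appear in the first count as an offset, which we could normalise, leaving the slopes alike.

So we expect two essentially overlapping curves. They should start at similar counts after uptake and follow the same course over eight days, probably a lag and then a modest rise, depending on how restrictive the macrophages are. Any differences should be within experimental scatter.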